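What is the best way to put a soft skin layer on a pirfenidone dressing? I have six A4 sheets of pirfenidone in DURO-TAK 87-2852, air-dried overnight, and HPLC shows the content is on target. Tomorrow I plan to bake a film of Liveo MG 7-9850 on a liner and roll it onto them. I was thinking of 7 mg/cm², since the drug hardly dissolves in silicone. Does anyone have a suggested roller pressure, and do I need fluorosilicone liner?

Save the roller for the liner, and put the silicone on wet. Once cured, this gel bonds poorly to the acrylic, so removing the dressing can leave the silicone on the skin. The likely reason is that it needs to wet the matrix before crosslinking to gain a firm hold.

Your sheets need oven drying first, because the gel must now cure against them and overnight air drying may leave too much solvent. Begin with 80 °C for an hour, and verify that they are even and contain under 1% residual solvent.

Also raise your target to 15–20 mg/cm². Thin layers are prone to poor cure and delamination, and even 10 mg/cm² is borderline. Pirfenidone's low solubility in silicone is a poor reason to take that risk, as you can expect little change in release between 10 and 20 mg/cm².

For the coating, fasten one cooled sheet to a flat paper carrier with the matrix facing up. Combine parts A and B at 1:1 in a centrifugal mixer, or stir and degas them. Within the pot life, about half an hour at 25 °C, draw the liquid down with a knife that overhangs both edges. Give it either 20 minutes at 80 °C or 10 minutes at 100 °C.

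Next, punch discs and calculate (coated mass − uncoated mass)/area. A gap near 600 µm is a reasonable first try for about 20 mg/cm², but correct it for your coater and sheet thickness. Roll on ordinary low-density polyethylene and cut. You don't need fluorosilicone.

Before coating the other five sheets, stick a few pieces down and pull them off. Smearing or transfer means you should recheck drying, thickness and cure. Run content and release assays too, since support for the thickness advice is limited and the lamination evidence is only qualitative. Clinical wound use would still require validated sterilization and safety testing.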